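A late voltage rise does not establish growing memory load

In adults searching for the same photographed object on consecutive trials, EEG voltage 475–700 ms after the target cue is generally negative and rises (becomes less negative) with repetition. Meanwhile, response times, errors and the amplitude of contralateral delay activity (CDA), an index of visual working memory storage, all fall. This window is usually scored as the late positive component (LPC), with more positive values read as greater memory load or anticipated effort. That reading is unsafe when the cues are photographs of objects.

Inspect polarity at Fz, Cz and Pz and examine scalp maps for each stimulus type to see whether the waveform resembles the usual LPC. Score the earlier windows separately, since the N400 has a repetition effect too, being most negative on a photograph's first presentation. A workable scheme uses a 200 ms pre-cue baseline and takes mean voltage at 200–250 ms for the N2 (Cz), 350–450 ms for the N400, and 475–700 ms for the late window (Cz). Compare presentations 1, 2, 3–4 and 5–6. Then test any load or effort interpretation against response time, accuracy and CDA (PO7/8 and P7/8, 300–1000 ms). Better performance with falling CDA weighs strongly against growing load.

Scalp voltage sums overlapping sources, so a shrinking negativity and a growing positivity can produce the same change. One possible explanation is that photographs evoke a negative slow wave that shrinks with repetition. Alternatively, a recognition-related positivity or a lingering N400 effect could ride on an unchanged negativity. Reporting the voltage change and judging load from behaviour and CDA works whichever is right.

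The rise is established for one photograph set, with an averaged-mastoid reference and a new target every six trials. Landolt C cues show the usual LPC decline with repetition, so conventional scoring remains appropriate for them. Small reused photograph pools, complex meaningless images, large pools of simple shapes, nonconsecutive repetitions and other references are untested, so inspect those waveforms without presuming either pattern.

By default, with photograph cues, inspect polarity and topography first, score the three windows separately, and report the late rise as a voltage change, grounding claims about load or effort in behaviour and CDA.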